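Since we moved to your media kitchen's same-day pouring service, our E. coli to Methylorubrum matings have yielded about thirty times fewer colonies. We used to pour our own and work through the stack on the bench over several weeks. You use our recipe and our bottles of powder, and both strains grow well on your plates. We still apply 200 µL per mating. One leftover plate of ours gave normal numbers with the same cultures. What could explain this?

Our plates are probably too wet. Yours dried on the bench for weeks, so they absorbed 200 µL quickly and packed the cells together. On fresh agar the drop lingers and spreads, which allows growth but gives little of the stable contact conjugation needs.

Dry ours unsealed and inverted at 37°C for one to two days, or order them two weeks early and leave them on the bench. A brief surface drying may not make the agar absorbent enough. Also concentrate the same cells into 20 to 50 µL, let the spot soak in completely, and incubate the plates unbagged.

The size of the effect in Methylorubrum is uncertain, so to confirm, split one mixture between fresh and dried plates from the same batch, at both volumes with equal cell numbers. If drying doesn't restore your numbers, we should compare our water and autoclave cycle with yours.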